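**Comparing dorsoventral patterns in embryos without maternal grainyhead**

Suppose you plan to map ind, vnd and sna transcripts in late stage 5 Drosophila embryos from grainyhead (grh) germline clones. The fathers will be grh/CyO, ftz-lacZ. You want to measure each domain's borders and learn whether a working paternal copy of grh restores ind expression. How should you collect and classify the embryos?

An early embryo's maternal GFP reveals which germline made it. In a grh/GFP mother, heterozygous germlines load their eggs with GFP, whereas homozygous mutant clones do not.

**If the usual scheme gives no suitable females**

The common 2R FRT ovoD chromosome kills flies that also inherit a grh allele. Disruption of grh by the insertion is a likely cause, but remains unconfirmed.

Check your stock before building others. Without heat shock, mate balanced ovoD males to three kinds of balanced female: two with independent grh alleles, and an FRT control with wild-type grh. Score about 100 adults per cross. Viability predicts about a third with no balancer, and incompatibility removes that class from both mutant crosses only.

**To obtain the embryos**

1. Generate FRT42D grh/FRT42D GFP females with a FLP source and maternal GFP expression, and induce clones.
2. Add the heterozygous fathers, which must be free of GFP. Half the embryos from clones will also lose zygotic grh.
3. Select GFP-negative embryos manually while they are still unfixed, and save positive siblings separately.
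4. Expect a small harvest, and hybridize the ind, vnd, sna and lacZ probes together.

**If few embryos have lacZ stripes**

Do not classify the rest as nulls. Half should carry the balancer, but striped embryos appear to be rare after maternal grh loss, for reasons that are unsettled. Process both GFP classes in parallel at the same stage, and accept the marker only if each is about half striped.

**If ind varies between embryos**

With grh^IM clones, late stage 5 expression runs from a faint, narrow stripe to almost nothing. A role for zygotic genotype is unproven, so severity cannot identify nulls.

Use GFP sorting unless your grh/ovoD females survive. If the stripe control fails, report the full range of patterns without assigning zygotic genotypes.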